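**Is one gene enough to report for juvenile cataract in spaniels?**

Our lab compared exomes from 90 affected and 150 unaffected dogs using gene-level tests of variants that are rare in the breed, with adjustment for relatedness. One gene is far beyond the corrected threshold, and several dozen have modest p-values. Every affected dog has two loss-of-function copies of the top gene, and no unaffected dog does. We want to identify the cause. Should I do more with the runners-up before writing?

**Best answer**

Runners-up matter when several interacting genes each explain a few cases and the tests lack power to establish them individually. In that setting, you would let HotNet2 filter a short list extending past significance.

Your top gene already separates affected from unaffected dogs completely, leaving no unexplained cases to motivate that search. Report the standard single-gene result with its corrected p-value and genotype counts. Confirm the genotypes independently, check segregation in available families, and examine linked variants nearby. The remaining p-values can go in a supplementary table.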